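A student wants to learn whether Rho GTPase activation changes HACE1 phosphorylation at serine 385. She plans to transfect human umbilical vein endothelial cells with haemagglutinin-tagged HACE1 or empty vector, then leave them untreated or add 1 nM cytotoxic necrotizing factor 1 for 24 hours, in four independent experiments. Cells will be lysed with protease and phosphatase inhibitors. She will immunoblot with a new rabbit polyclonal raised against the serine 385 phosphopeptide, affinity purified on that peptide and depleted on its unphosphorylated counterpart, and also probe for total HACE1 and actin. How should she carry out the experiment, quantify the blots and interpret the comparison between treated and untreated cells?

The phosphate on serine 385 must survive harvest, reach the gel and be recognised specifically. Cold, rapid lysis with inhibitors should preserve it. Activated Rho proteins reorganise the cytoskeleton and could shift some HACE1 into the discarded pellet, but this would matter only if a substantial, differently phosphorylated pool moved. Lysis in SDS buffer removes that concern.

At detection, the antibody could bind unphosphorylated HACE1 or another phosphosite. Purification on the phosphopeptide and depletion on its counterpart make dominant cross-reactivity unlikely, and residual binding to unmodified protein would mainly shrink a change. Empty-vector lanes reveal unrelated bands, while an S385A mutant and a phosphatase-treated sample provide routine confirmation for a new antibody.

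She should proceed as planned, splitting each transfection between treatments, harvesting them together and running them side by side. Using unsaturated, background-subtracted bands, she should divide phospho-HACE1 by total HACE1, which corrects for expression or turnover changes over 24 hours, and use actin to check loading. The four paired log ratios then give the fold change and its confidence interval. A consistent increase means that the Rho-activating treatment raises relative serine 385 phosphorylation, although it does not identify the GTPase or kinase responsible.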